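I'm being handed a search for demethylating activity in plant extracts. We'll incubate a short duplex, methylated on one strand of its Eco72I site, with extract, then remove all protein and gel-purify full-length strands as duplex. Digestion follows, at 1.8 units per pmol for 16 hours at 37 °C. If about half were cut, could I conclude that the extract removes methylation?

Most people would fear nucleases carried into the digest, but the protein removal deals with those. What bothers me is that the starting state is presumed to give no signal. Treatments that suppress something often leave a remnant, which time makes prominent. Irradiated soil can harbour survivors whose descendants get counted as the strain someone added. My substrate is that "sterile" soil, and I'd be crediting its own background to the extract.

So no, I couldn't. Although the reason is unknown, Eco72I cuts roughly half of hemimethylated DNA in this digest, with the methyl on either strand. An inactive extract would give that very result. I'll switch to fully methylated substrate, which stays almost intact, include a no-extract sample, and digest unmethylated and both hemimethylated standards alongside to learn what losing two methyl groups or one looks like.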